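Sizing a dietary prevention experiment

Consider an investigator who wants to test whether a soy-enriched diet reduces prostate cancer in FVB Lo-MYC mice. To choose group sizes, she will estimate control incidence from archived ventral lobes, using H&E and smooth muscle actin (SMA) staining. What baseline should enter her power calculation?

A baseline drawn from SMA loss may be inflated, leaving the experiment underpowered. Cribriform precursor glands in this model often shed nearly all their muscle while some basal cells persist. Whether those with complete gaps are already invading remains undecided.

A usable scheme, of unproven superiority, adds keratin 5 and accepts invasion only where epithelium enters stroma. Tabulate apparent microinvasion (small buds, basal cells allowed) apart from unequivocal carcinoma (infiltrating glands, basal cells absent on deeper sectioning too). Choose the primary endpoint beforehand, and size the groups from its incidence.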